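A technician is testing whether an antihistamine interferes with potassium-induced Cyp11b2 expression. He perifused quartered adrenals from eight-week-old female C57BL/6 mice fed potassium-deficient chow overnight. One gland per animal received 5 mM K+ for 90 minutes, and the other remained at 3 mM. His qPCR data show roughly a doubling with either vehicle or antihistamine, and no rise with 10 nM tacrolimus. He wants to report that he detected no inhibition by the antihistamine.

**1. Could the preparation have been incapable of revealing an inhibitor?**

That danger arises with male mouse fragments, which appear not to induce Cyp11b2 after 90 minutes at 5 mM K+, although the evidence is limited. Without induction, even an effective blocker looks inactive. These donors were female, however, and their vehicle-treated glands gave the expected doubling. Tacrolimus also shows that the rise could be blocked. He can read the experiment in the ordinary way, with no change of animals or stimulus.

**2. What steps take him from Ct values to a result?**

First, he subtracts the reference gene's Ct from the Cyp11b2 Ct for every gland, giving ΔCt. Second, he subtracts each mouse's control ΔCt from its stimulated ΔCt, giving ΔΔCt. Third, he calculates 2^(−ΔΔCt) to display each animal's fold change, so that a value of −1 appears as a doubling.

Finally, he compares ΔΔCt between the antihistamine and vehicle groups, for example with Welch's t test, and obtains a 95% confidence interval for the difference. Each mouse contributes one value, because quarters of a gland and replicate PCR wells are not independent animals.

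**3. What may he conclude?**

If that comparison bears out the similar averages, his proposed statement is right: the antihistamine caused no detectable inhibition at this concentration in female mouse adrenal fragments. He should give the interval to show how much inhibition remains plausible. Complete blockade would put the drug group's ΔΔCt about one cycle above the vehicle group's, and partial blockade would produce a smaller gap.

Should a subtler effect matter later, he can plan about 16s²/d² mice per group for 80% power. Here s is the standard deviation of vehicle ΔΔCt, and d is the difference of interest in cycles.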